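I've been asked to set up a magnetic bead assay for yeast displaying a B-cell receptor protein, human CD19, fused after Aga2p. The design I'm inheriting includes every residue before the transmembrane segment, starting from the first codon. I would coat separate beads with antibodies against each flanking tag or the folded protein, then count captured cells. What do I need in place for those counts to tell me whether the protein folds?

I need alternative inserts first. This design keeps the signal peptide and hydrophobic membrane-proximal stretch, which drastically lower both tags and nearly eliminate conformational binding. Beads depend on that same surface protein. If, as seems likely, the segments also hamper folding, normalizing to tag capture won't correct for them. I'll compare inserts with and without each segment in three independent inductions, using all three bead types below saturation. I'll take forward the best, expecting P20 to P278, and judge the wild type's own folding limits only on that construct.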